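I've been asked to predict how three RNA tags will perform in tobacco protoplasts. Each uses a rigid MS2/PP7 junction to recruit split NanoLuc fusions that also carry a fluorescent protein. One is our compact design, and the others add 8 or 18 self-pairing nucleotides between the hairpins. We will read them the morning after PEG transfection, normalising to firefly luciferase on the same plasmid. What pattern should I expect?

Uneven transfection comes to mind first, but the firefly reference accounts for that. What holds my attention is that the variants differ by a length of duplex in an otherwise unbending mount. Duplex winds, so whatever sits on it changes bearing with every pair. Whether two partners meet may depend more on that bearing than on the gap.

I need two of these nucleotides for each pair. At 33 degrees a pair, the middle tag turns one fusion by about 130 degrees, and the longest by about 295, most of the way home. If I simply predicted that longer means dimmer, I might blame a dark middle tag on a bad plasmid.

In lysate, 8 added nucleotides behave like a half turn and abolish signal even with flexible linkers, while 18 behave like a full turn and merely lower it. Phase is the probable explanation. My tentative forecast is therefore compact first, longest second and middle last, though living plant cells may differ and bulky fusions can shift the best spacer by a couple of nucleotides. I'll fold all three tags, request additions of 2, 10, 20 and 22 as well, and compare them at similar transcript levels, looking for a trough followed by recovery.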